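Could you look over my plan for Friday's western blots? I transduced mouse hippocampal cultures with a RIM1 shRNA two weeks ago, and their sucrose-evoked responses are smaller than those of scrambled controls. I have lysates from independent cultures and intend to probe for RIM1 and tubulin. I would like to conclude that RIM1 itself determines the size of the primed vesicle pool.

Make Munc13-1, RIM-BP2 and CaV2.1 main readouts on those blots. Prolonged knockdown of one active-zone gene can deplete partners almost as effectively as their own hairpins would, and Munc13-1 loss alone could shrink your pool. The transcript evidence comes from flies, so check your cultures by qPCR too.

Quantify bands against scrambled controls, ideally beside a direct Munc13-1 knockdown. Accept a partner as intact only if its confidence interval excludes a relevant decline. If Munc13-1 drops, describe a joint depletion and restore it before crediting RIM1 alone.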